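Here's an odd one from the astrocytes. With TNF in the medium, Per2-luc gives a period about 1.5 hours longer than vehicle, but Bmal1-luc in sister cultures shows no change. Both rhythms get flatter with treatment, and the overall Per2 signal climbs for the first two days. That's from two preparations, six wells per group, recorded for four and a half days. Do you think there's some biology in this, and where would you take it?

Probably, in the flattening and the Per2 rise, since TNF is known to disturb clock gene expression. I doubt the period difference, though. Both reporters read the same oscillator, and a climbing baseline under a few damped cycles can easily bias a fit by 1.5 hours.

- Start by dropping day one and detrending both reporters identically. Estimate period separately from a damped cosine fit, peaks, troughs, and rising and falling mean-crossings, since shallow cycles that change shape can move each marker differently. If the TNF effect reverses between methods, call it unresolved. A growing delay relative to vehicle across markers suggests a longer period, while a constant one suggests a phase shift.
- Repeat for seven days in at least three preparations, with an endpoint viability check.
- Measure endogenous Per2, Bmal1 and Dbp mRNA over 48 hours, and test whether NF-κB inhibition prevents the rise.

If the flattening holds, single-cell imaging would distinguish weaker clocks from cells drifting out of synchrony.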